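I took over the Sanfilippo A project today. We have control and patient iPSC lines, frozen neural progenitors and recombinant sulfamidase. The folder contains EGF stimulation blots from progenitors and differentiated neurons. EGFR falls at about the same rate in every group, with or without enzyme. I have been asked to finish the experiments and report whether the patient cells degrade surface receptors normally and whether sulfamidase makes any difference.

Every blot in this folder follows the same receptor. Its loss depends on uptake, sorting and delivery as well as digestion, and other receptors travel differently. Storage disease neurons can clear EGFR yet retain the coxsackievirus and adenovirus receptor, CAR, whose uptake needs lipid rafts, actin and dynamin. Enzyme could correct such a defect without changing these blots, so repeating them will not answer either question.

I will test both receptors in control, patient and sulfamidase-treated patient neurons. Progenitors can run alongside to show stage dependence, but they may handle both normally even when neurons fail.

In separate wells, I will bind EGF or the CAR ligand, recombinant canine adenovirus type 2 fiber knob protein, at 200 ng/mL for 15 minutes at 4°C. Switching to ligand-free medium at 37°C will synchronize uptake. I will harvest at 0, 0.5, 4 and 24 hours for EGFR and at 0, 0.5 and 2 hours for CAR. Those are progenitor conditions, so I must adjust them until control neurons show clear loss.

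From the immunoblots, I will calculate percent remaining as 100 × (receptor/actin at time t) ÷ (receptor/actin at baseline), judging disease and treatment effects separately for each receptor. Costaining with LAMP1 will check lysosomal delivery. Surface labeling and a lysosomal inhibitor control will help separate failed uptake from failed digestion, and LC3-II will provide another readout of enzyme response.

If only CAR persists, I will report a cargo-selective endolysosomal defect and state whether sulfamidase corrects it. If both disappear normally, my conclusion will name those two receptors. The evidence for selectivity is thin and comes from another storage disease, and entry route is an unproven explanation. I will therefore repeat the comparison across differentiations, adding an isogenic control if I can get one.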